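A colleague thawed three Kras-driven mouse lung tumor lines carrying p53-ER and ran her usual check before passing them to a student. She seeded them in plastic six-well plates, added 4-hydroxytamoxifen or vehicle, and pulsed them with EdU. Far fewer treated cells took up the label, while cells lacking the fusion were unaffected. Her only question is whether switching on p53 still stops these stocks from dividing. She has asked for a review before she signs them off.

Sign off the stocks, recording each line's EdU-positive fraction against vehicle. Plastic can mislead when the question is whether p53 would kill cells in a tumor, because lines that merely arrest as monolayers may also undergo apoptosis in 3D Matrigel. Labs disagree on how widely that holds, so anyone asking about killing should compare both formats in their own lines. She is asking only whether division stops, which monolayers show adequately, and her fusion-free control rules out an effect of the drug alone. Her check needs nothing more.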